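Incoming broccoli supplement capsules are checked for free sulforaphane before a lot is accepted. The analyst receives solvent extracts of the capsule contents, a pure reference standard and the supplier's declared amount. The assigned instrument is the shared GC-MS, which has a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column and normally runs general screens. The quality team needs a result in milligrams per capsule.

1. **Elute sulforaphane at 150 °C.** With helium at 1.5 mL/min, program 60 °C for 1 minute, 10 °C/min to 150 °C, a 14-minute hold, then 20 °C/min to 280 °C for 10 minutes. Lengthen the 150 °C hold if the peak is unfinished. This step matters most, because minutes in a hotter column can turn sulforaphane into 3-butenyl isothiocyanate (3-BITC), however cool the inlet is.

2. **Inject at 225 °C with a 20:1 split.** The quick passage keeps inlet loss below 1%, whereas splitless injection destroys about a fifth. Much more cooling gains little and may leave deposits.

3. **Keep the transfer line at 250–290 °C.** Exposure there is too brief to cause detectable damage.

4. **View m/z 113 across a whole full-scan run of pure standard.** If a broad hump with the 3-BITC spectrum precedes sulforaphane, the column is responsible, so elute cooler. If 3-BITC forms a sharp peak at its normal early time, increase the split or cool the inlet. Checking only that early position misses column loss.

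5. **Calculate degradation only when no hump remains.** Use 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)], where A is peak area, and aim below 1%. An uncounted hump makes this figure falsely reassuring.

6. **Bracket the samples with calibrants.** Use 2,6-dimethylphenyl isothiocyanate as internal standard to correct for injection variation. Convert to milligrams per capsule using extract volume, dilution and capsule count. Full scan quantifies down to roughly 25 µg/mL, so send weaker extracts for LC-MS/MS.

7. **Label the result as free sulforaphane.** Protein-bound material and unhydrolyzed glucoraphanin go unmeasured, so a low value alone does not disprove the declared amount.

8. **Verify any shortcut.** These conditions lack full validation, and short columns or fast runs may lose less. Accept a faster program only if it shows no hump and matches the 150 °C hold in response relative to the internal standard.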